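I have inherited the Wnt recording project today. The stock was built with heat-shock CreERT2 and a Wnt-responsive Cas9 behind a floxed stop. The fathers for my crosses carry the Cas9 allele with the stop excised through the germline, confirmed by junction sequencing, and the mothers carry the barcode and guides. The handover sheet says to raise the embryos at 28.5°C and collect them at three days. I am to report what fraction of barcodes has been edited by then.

My first question is whether induction could limit the edited fraction. It does when each cell must remove its own stop cassette using heat-induced CreERT2. A shock seems to provide the enzyme for only a short time, so one or a few leave most cells unable to record. For those embryos I would give an early shock and then 16 brief thermocycler pulses in individual tubes of 4-hydroxytamoxifen.

However, these fathers transmit an allele that is already excised. Any embryo that inherits it has the unlocked Cas9 gene in every cell from fertilization. CreERT2 has nothing left to remove, so neither heat nor drug would unlock more cells. I will follow the sheet as written.

I will set up the crosses, raise the embryos in dishes, and identify those carrying both Cas9 and the barcode. At three days I will amplify and sequence their barcodes, using siblings without Cas9 as the unedited reference. My report will give edited barcodes as a share of mapped barcodes, with the unmappable share listed alongside.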